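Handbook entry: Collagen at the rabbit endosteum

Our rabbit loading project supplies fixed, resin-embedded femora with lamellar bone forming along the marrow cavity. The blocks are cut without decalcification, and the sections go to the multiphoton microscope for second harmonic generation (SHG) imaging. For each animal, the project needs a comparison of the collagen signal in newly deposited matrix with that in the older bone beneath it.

Assign the regions from mineral content. Expect deep, unmineralized osteoid to be brighter than mature bone although it holds far fewer fibrils, so labeling the brightest tissue as mature would reverse the comparison. Ordered collagen molecules suffice for SHG, and mineral may weaken the signal.

1. Image an unstained 4 µm section with 910 nm excitation and 450–460 nm detection. Include surface and interior in one frame, and set the gain on the osteoid, which will saturate first.

2. Map mineral on that very section by backscattered electron imaging or calcium and phosphorus mapping. This matters most, because the band is only around 8 µm wide and even the next section differs enough to confuse it.

3. Register the images on osteocyte lacunae. Osteoid can vanish in high-energy backscatter, so matching outer edges would drag it onto bone. Provisionally label the bordering band with SHG but little or no mineral as deep osteoid. Some forming surfaces lack it.

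4. Rotate crossed polarizers to exclude superficial osteoid, which is disordered and lacks birefringence. Deep osteoid shows birefringent bands continuous with the lamellae.

5. Calculate (osteoid intensity − background)/(bone intensity − background), expecting more than one. Pair neighboring regions of similar lamellar orientation, because orientation also affects SHG. Use a calcium profile to keep the mineralization gradient, about 10 µm wide, separate.

6. Assess fibrils by transmission electron microscopy, since brightness cannot count them. They should be sparse in deep osteoid.

Evidence for this ordering is limited, so establish the ratio across our own rabbits. Reimaging a section after decalcification can probe the unproven role of mineral. Do not assume the ordering in woven bone, superficial osteoid, thick specimens or decalcified tissue.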